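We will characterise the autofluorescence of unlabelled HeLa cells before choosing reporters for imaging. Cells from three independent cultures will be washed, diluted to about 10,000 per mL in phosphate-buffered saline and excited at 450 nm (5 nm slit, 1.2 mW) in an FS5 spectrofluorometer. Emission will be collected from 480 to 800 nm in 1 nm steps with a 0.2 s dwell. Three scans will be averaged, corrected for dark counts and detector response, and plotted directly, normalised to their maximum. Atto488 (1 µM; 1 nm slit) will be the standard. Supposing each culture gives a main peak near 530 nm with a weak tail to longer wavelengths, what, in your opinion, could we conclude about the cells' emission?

The detector will record any light leaving the cuvette at the selected wavelength, and almost everything in that cuvette is water. Its O–H stretch produces Raman scattering about 3,400 cm⁻¹ below the excitation energy. Exciting at 450 nm (22,220 cm⁻¹) puts that band near 18,820 cm⁻¹, or 531 nm. Unfortunately, this is also where cellular flavins emit.

Which should dominate? At 10,000 cells per mL and roughly 2 pL per cell, cells occupy only about 0.002% of the volume. Allowing roughly 0.1 fmol of flavin per cell gives around 1 nM in the cuvette, much of it quenched as FAD or by protein binding. At that level, water Raman scattering can easily exceed the fluorescence. Shape will help you distinguish them: the Raman band should be roughly 10–15 nm wide, depending on the slits, whereas flavin emission spans roughly 70–100 nm. The weak tail could come from cells, residual medium or buffer impurities.

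Your corrections would leave the Raman band in place. It would also reproduce across all three cultures, and normalising would conceal how weak the signal is. Atto488 at 1 µM is far too bright to reveal the problem.

You therefore could not conclude that the cells emit maximally at 530 nm. The main peak is most likely water Raman scattering, and I would expect PBS alone to look much the same. Record PBS and the final wash supernatant at identical settings, and subtract the matched blank before normalising. Then excite at 430 nm: a Raman peak will move to about 504 nm, while flavin emission will stay put. Try around a million cells per mL, watching for turbidity, and look for a broad residual that scales with cell density. Before choosing reporters, also image unlabelled cells in your intended microscope channels.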